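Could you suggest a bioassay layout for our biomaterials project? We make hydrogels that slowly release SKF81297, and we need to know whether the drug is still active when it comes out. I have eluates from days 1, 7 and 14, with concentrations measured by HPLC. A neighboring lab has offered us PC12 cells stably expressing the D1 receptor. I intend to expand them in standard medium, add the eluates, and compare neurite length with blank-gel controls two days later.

Your blank-gel wells will probably grow neurites too. PC12 cells release dopamine, which appears to activate the introduced receptor even in stable lines, so an active eluate could look ineffective.

Expand the cells in 10 µM haloperidol and keep it present when you seed them on collagen I. Rinse thoroughly the following day, since leftover antagonist would make your released drug seem weaker. Then switch every assay well to 10 µM reserpine to deplete stored dopamine, and leave it there until imaging. Rinsing without this switch lets the background return.

Test each eluate alongside a matched blank-gel eluate and fresh drug at the same final concentration. At 48 hours, calculate neurite length per cell with eluate minus that with blank, both under reserpine. Include fresh 10 µM SKF81297 to confirm that the cells can still respond.

These doses come from a single engineered line, so try the wash and reserpine conditions before spending your samples. You want healthy cells, few neurites with blank, and plenty with fresh agonist.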